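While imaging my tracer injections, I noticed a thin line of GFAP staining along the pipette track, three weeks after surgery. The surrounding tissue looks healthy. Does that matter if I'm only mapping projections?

No, a thin GFAP line is the normal astrocyte response to a pipette and is expected at three weeks. With healthy tissue around it, it shouldn't affect your projection map.

What can matter is tracer leaking along the track, so check the tracer channel for labeled cell bodies in overlying structures. If there are none and the injection is confined to your target, carry on. If there are, compare that animal's projections with a clean case, and next time wait about ten minutes before withdrawing slowly. The scar is also a handy landmark for confirming your trajectory.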